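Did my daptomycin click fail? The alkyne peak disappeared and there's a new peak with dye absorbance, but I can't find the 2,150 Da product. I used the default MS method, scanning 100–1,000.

It probably worked, since losing the alkyne and gaining a dye-bearing peak is what you'd expect. Your scan simply misses the likely strongest ion. For a 2,150 Da product, the singly charged ion is near m/z 2,151 and the doubly charged ion near 1,076.

Rerun in positive mode over m/z 500 to 2,000, or higher if possible. Meanwhile, search your existing data under the new peak for the triply charged ion near 717.7, although it may be weak or absent.

If the wider scan shows a mass 18 Da too high, suspect hydrolysis of daptomycin's lactone, and keep the next reaction and workup near neutral pH. If nothing matches, try negative mode near 1,074 and run a reaction without the alkyne to exclude a dye byproduct.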